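Capture-SELEX yields switching RNA clones far more often than column SELEX, yet it can leave a strong regulator too rare to find. This happens in at least one library of doxycycline aptamers screened in a yeast reporter's 5′ UTR. Capture clones typically switch about threefold, though many are repeats of one sequence. Column pools look almost inactive, but a late one holds a rare, roughly sevenfold switch that never becomes abundant under capture. Relying on capture alone, or discarding column pools for their low average activity, would cost you that aptamer.

This aptamer hybridises poorly to the bead-bound capture oligonucleotide, which is the likely reason it stays rare. Its docking sequence, the stretch meant to pair with that oligonucleotide, lies within one of its own hairpins, which probably hinders docking. Low starting abundance and competition could also contribute, and it enriches weakly on the column too. It regulates strongly in yeast and in human cell splicing control. Whether such aptamers tend to be strong is unproven, but allow for similar misses with other ligands and libraries.

By default, use Capture-SELEX, and screen any late column pools you already have. Tune your best hit by varying the length and stability of its closing stem. In the column aptamer, shortening that stem to seven base pairs and adjusting its stability improves switching, whereas perfectly pairing the long stem lowers expression even without ligand.

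Before adding a column selection, load equal amounts of two labelled RNAs onto separate portions of your capture beads. Compare a known aptamer that carries your docking sequence paired within its own fold against an RNA known to capture well. If the folded aptamer loads much worse, your conditions have this blind spot, although your library may hold no such regulator. If it loads normally, put more RNA and screening into capture first.

A workable recipe runs ten column rounds on immobilised ligand alongside seven capture rounds. Start the column with 1.2×10^16 molecules, about 2,000 times the capture input. Each round, pre-clear on blank resin, wash with 12 to 18 column volumes, and elute with 500 µM ligand, dropping to 50 µM in round ten. In three later rounds, counter-select with 500 µM kanamycin A before eluting. Presort for expression without ligand, then screen about 100 clones each from column rounds 6, 8 and 10 and capture rounds 5 and 7. Earlier column pools can yield nothing. This is not known to beat equal RNA and effort spent on capture.

If you need maximum regulation and your conditions have the blind spot, add the column selection and search its late pools clone by clone. Otherwise, stay with capture.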